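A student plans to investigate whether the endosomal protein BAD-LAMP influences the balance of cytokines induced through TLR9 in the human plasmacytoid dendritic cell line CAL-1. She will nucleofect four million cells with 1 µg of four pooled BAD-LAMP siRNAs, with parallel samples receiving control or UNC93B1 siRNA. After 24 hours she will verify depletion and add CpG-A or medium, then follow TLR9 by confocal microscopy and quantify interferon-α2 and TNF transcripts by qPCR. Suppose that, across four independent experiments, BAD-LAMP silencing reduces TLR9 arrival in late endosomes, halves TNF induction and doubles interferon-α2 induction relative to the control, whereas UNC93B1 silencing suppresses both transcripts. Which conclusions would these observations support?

Let's follow the siRNA first. One microgram is roughly 75 pmol, and the pulse delivers some of it to the cytoplasm, while some remains outside or enters endosomes. There it could stimulate RNA sensors, including TLR7, and the pulse itself stresses the cells. Could that explain our result? The control cells receive the same pulse and an siRNA, so shared effects on BAD-LAMP or responsiveness are already in our baseline. We would need an effect particular to the BAD-LAMP pool. Sequence-specific interferon priming is possible, but it should tend to show in the medium-only samples, and it would less readily explain both lower TNF and altered receptor location. Individual siRNAs or a rescue would be useful confirmation.

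Next we follow TLR9. UNC93B1 escorts it out of the endoplasmic reticulum, so losing both responses after UNC93B1 silencing fits dependence on endosomal TLR delivery. Once there, TLR9 favours IRF7 and interferon signalling from earlier compartments, and NF-κB and TNF signalling from later ones. Could less late-endosomal staining simply mean that the receptor was lost or never exported? Either would be expected to lower both outputs. Instead, interferon doubles, so functional receptor is still meeting CpG.

Finally, we follow the transcripts into qPCR. Poor RNA recovery or a shifted reference gene would move both measurements in the same direction. Here they move oppositely, giving a fourfold change in the interferon-to-TNF ratio, from which a common normaliser cancels.

We can conclude that BAD-LAMP promotes TLR9 delivery to late endosomes and shifts the CpG-A response in CAL-1 cells towards TNF, while restraining interferon-α2 transcript induction. The UNC93B1 comparison supports a role in setting the balance of signalling, as distinct from being required for signalling at all. Altered sorting is the likeliest explanation for the cytokine shift, although that causal link, direct binding to TLR9 and changes in secreted protein would each need their own tests.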